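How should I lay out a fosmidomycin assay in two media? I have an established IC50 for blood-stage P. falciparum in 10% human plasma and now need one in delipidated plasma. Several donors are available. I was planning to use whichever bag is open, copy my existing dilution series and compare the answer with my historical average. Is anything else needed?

Above all, make both media from the same donor's plasma and measure them together, expecting the delipidated IC50 to be roughly threefold lower. Donor variation could hide that difference in a historical comparison.

Fosmidomycin blocks isoprenoid synthesis, but the parasite can phosphorylate external prenols and use them for protein prenylation. A medium with only 10% plasma supplies enough to weaken the drug. Low protein binding does not rule this out, and neither does normal growth, because salvage matters only once synthesis is inhibited.

1. Divide each donor's plasma, keeping one portion whole and delipidating the other.
2. Remove extraction solvent by dialysis. Add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the delipidated medium. None substitutes for prenols.
3. Set C to one third of your whole-plasma IC50. Pilot nine twofold concentrations from C/16 to 16C in the new medium, adjusting until you see both plateaus.
4. Run the pairs simultaneously. Compute R = IC50(whole)/IC50(delipidated) for each donor and report exp(mean(ln R)).
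5. Check for rescue with 5 µM geranylgeraniol. Extend this arm upward, allowing for an IC50 increase of tenfold to twentyfold. This dose is sufficient for rescue, but much less may still protect.
6. Include a prenol kinase knockout if you have one, extending its range well downward because it may be around ten times more sensitive in plasma. Expect no rescue and little response to delipidation. Similar shifts in both lines point to something else, such as leftover solvent.

Do not describe the delipidated result as salvage-free. Incomplete extraction or red cells may still supply prenols, and lipid-rich bovine albumin contains geranylgeraniol too.

The evidence for threefold is narrow, so rely on your own paired ratios. Geranylgeraniol is only the probable protective factor, and you should not extend the shift to other drugs or to patients.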